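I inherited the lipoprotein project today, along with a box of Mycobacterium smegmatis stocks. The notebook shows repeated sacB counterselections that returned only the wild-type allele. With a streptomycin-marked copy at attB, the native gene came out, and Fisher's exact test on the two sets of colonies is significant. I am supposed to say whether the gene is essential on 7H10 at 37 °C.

What does that P value actually tell me? It says recovery differed. The extra copy might simply help cells tolerate sucrose or keep up with their siblings, so I still need a test of viability.

After rechecking the native deletion, I'll electroporate that strain with equal amounts of two kanamycin attB vectors in separate cuvettes, one empty and one encoding the lipoprotein. The plates will be 7H10 with kanamycin at 37 °C, kept long enough for tiny colonies. Streptomycin must stay out, or I would be selecting for the copy I want gone. I'll patch for streptomycin sensitivity afterwards and confirm candidate nulls by PCR and Southern blot.

My readout is verified swaps divided by micrograms of DNA. Similar yields mean the gene is dispensable and hand me the mutant. Swaps with the gene alone support essentiality. A stray null or two would need sequencing for suppressors, and no swaps at all would send me to depletion. For now I'll report the counts and say that essentiality is untested.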